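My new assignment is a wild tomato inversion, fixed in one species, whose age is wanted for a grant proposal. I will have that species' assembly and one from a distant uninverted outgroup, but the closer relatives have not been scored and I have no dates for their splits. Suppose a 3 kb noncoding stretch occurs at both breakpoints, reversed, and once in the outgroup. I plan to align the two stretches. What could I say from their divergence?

I can get a duplication date from T = K/(2r), with K from the noncoding alignment and r a neutral rate suited to tomatoes. Calling that the inversion's date would assume they happened together.

In Drosophila, copies can predate the inversion that separates them, so their divergence makes it look too old. That rests on silent-site divergence in only one gene pair, and the question is open in plants, so I'll keep both histories in play. My distant outgroup can't choose between them, since a duplication after its split leaves it with one copy regardless.

What I really need is to score the close relatives and place them on a dated tree. With one carrier, the inversion normally postdates its split from the closest noncarrier. Additional carriers would supply a lower limit through their common ancestor. I would keep T as a working estimate only if it fitted.

Without those limits, the first thing to try is treating T as a rough ceiling, though later gene conversion would invalidate it. I'll write "provisional maximum age" beside T and put scoring and dating the relatives into the proposal.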